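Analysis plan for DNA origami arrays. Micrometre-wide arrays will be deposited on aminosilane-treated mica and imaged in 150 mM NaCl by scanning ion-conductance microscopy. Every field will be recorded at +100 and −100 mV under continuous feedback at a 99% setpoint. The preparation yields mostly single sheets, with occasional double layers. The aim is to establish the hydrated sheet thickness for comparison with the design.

The primary outcome will be the step from a first DNA layer to a second. Both surfaces should carry the same charge, so the pipette standoff drops out. A step qualifies only if it is absent from the difference of the levelled, aligned bias images.

Heights from support to DNA will be tabulated separately for each bias and never averaged into a thickness. Standoff has its maximum near zero charge and declines towards either sign, so the mean retains an error that can rival a sheet's thickness.

Their difference will serve as a secondary outcome. We will take Δh = h(−100) − h(+100) from the histogram peak separation and multiply nanometres by 5.8 to estimate DNA-minus-support charge density in mC/m². This nearly linear relation rests on lipid bilayers and is provisional for DNA.

Atomic force microscopy at about 100 pN will supply the height above the support and check the stacked steps. It becomes the primary measurement if no steps qualify. Discrepancies below about 1 nm will not be interpreted.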